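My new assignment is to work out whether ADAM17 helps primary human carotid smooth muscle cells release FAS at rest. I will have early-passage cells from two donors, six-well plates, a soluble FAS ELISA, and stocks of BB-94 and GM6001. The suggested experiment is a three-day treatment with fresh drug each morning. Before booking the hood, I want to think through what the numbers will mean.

The ELISA signal comes from whatever recognizable FAS accumulates in the medium, which can include cleaved receptor, soluble splice forms and receptor on vesicles. A protease inhibitor should reduce the cleaved portion, provided it is active in the culture. So a nearly unchanged total has more than one reading.

That matters here. In primary human vascular smooth muscle cells, 10 µM BB-94 and 50 µM GM6001 lower soluble FAS only weakly, even with daily replacement, while ADAM17 knockdown does bring it down. Perhaps the drugs fail to stop real cleavage, or perhaps knockdown indirectly reduces the other forms. That remains open, but either way I could wrongly dismiss ADAM17 using drugs alone.

So I'll prepare three sets of cultures, two with independent lentiviral ADAM17 shRNAs and one with a non-targeting hairpin. Each gets one infectious unit per cell, magnetically assisted. Then come three 48-hour stages: culture, selection in 1.2 µg/ml puromycin, and recovery. I'll blot for ADAM17 to confirm its loss, harvest medium after a further 72 hours, and normalize the ELISA to cell counts. I mustn't swap in a FAS lysate blot, because knockdown produces no detectable rise there.

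The procedure is usable, but its superiority in a matched comparison isn't established. I'll therefore put replicate knockdowns beside controls receiving 10 µM BB-94 or vehicle, keeping solvent, medium changes and harvest times alike. Every sample also gets assayed for a known ADAM17 substrate. If a treatment doesn't lower that, I won't believe its negative FAS result.

Should both treatments reduce FAS, I keep ADAM17. Drug alone would send me toward other metalloproteinases, and neither would send me toward other routes. If both hairpins do clearly more than the drug, the screen understates ADAM17's contribution. In that case I'll keep it as a candidate and test splicing, vesicles and rescue before writing "cleaves".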